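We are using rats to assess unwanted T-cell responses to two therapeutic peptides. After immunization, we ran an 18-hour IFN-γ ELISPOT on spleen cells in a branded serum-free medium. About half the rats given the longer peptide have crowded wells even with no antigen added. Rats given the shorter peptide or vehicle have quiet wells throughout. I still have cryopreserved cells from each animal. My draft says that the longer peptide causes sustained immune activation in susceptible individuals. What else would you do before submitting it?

Find out whether those spots depend on the branded medium. Such products can contain proteins, and one peptide may prime a response to an ingredient in only some recipients. Your quiet rats cannot exclude that.

Divide each rat's cells, including the vehicle controls, between the original medium and RPMI without serum, albumin or substitutes. Add 2 mM glutamine, 0.1 mM nonessential amino acids, and normal amounts of pyruvate and penicillin-streptomycin to the RPMI. Running both together controls for thawing. Try 400,000 cells per well for 18 hours, with no antigen, irrelevant peptide and matching peptide at 20 µg/mL. These conditions rest on limited mouse experience, so verify them in rats with viability measurements and a mitogen control.

Look at background and at matching-peptide counts minus background. If only the branded medium reproduces the crowding and RPMI retains the specific response, report a medium-dependent effect and use RPMI throughout. Losing both signals may mean that RPMI does not support your cells. Crowding in both makes your interpretation more credible, though still unconfirmed. For now, remove the activation claim.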